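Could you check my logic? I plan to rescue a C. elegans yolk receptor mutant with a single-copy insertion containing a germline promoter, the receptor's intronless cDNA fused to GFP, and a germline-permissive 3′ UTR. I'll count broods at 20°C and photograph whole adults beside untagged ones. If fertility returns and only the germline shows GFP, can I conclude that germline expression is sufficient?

Yes, that would be the ordinary reading, though I did pause at a promoter being used to vouch for a whole construct. A tissue label can fail when it's combined with regulatory sequence that wasn't there when it was characterised, and a second tissue's work is then credited to the first.

With this receptor's genomic coding region, a single-copy germline construct can also be expressed in the intestine, possibly through GATA-factor sites in the native introns. That is why one predicts from the whole construct and doesn't just dismiss gut glow as autofluorescence.

Your cDNA contains no native introns, so that route is absent, and your usual photographs will document the pattern. There's nothing to mutate or rebuild. Count mutant, rescued and wild-type broods side by side, and report the result as germline rescue.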